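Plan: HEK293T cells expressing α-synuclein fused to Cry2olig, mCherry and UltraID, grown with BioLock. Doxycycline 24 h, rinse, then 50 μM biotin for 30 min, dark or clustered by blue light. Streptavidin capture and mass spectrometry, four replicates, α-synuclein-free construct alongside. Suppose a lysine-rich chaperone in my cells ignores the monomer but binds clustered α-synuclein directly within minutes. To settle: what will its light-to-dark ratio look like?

Following the label from the start, BioLock limits biotinylation during induction, and rinsing followed by 50 μM biotin overwhelms what remains. Your chaperone arrives within minutes, so it spends most of the pulse beside UltraID, offering plenty of lysines.

Clustering could conceivably bury or inactivate the ligase, but it would have to lose enough activity to cancel a large rise in local chaperone concentration. That is unlikely. Cry2olig drives assembly through its own domain without needing to unfold its neighbours, and clusters accessible to a chaperone should admit biotin and ATP. Comparable self-biotinylation of the fusion in light and dark would confirm this.

Next, labelled chaperone could be discarded with clusters in the lysis pellet. These young assemblies should dissolve in an SDS-containing buffer, and the covalent label survives that, so solubilise before clearing. During on-bead digestion, biotinylated peptides stay behind and modified lysines resist trypsin. Only a fraction of the lysines will be modified, though, leaving ample ordinary peptides to quantify.

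Expect a light-to-dark ratio clearly above one, plausibly severalfold as a rough estimate, with the α-synuclein-free construct near one. Chance encounters will give some dark signal. If that falls below detection, report light-specific enrichment, since an imputed ratio would be arbitrary.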